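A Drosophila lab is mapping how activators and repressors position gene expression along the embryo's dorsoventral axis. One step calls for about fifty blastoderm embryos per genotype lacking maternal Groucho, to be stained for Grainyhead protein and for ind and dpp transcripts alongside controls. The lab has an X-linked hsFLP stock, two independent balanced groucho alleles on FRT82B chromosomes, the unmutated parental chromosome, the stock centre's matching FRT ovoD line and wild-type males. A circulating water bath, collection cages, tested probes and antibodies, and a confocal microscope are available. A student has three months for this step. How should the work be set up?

Maternal Groucho has to be removed through germline clones, because homozygous mutants do not survive to become mothers. The dominant female sterile method requires a gene distal to the FRT and a mutant germline that can still finish oogenesis. Groucho lies far out on 3R, well beyond FRT82B, and its loss is compatible with eggs that develop through blastoderm, so the method fits.

Zygotic expression from a wild-type father could supply some Groucho, but very probably too little and too late to restore early dorsoventral repression. A second mutation made homozygous on the same arm could mislead, but agreement between two independent alleles, compared with clones of the parental chromosome, covers that. Larval heat shocks end days before the eggs are made and are shared by the controls. Nonrecombinant germlines carrying ovoD arrest early, so they should contribute no embryos. Yield may be modest, but fifty blastoderms should be well within reach of a cage of females collected over several days.

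The standard scheme should go ahead as it stands. The first five weeks or so go to producing males carrying hsFLP and FRT82B ovoD over a marked balancer, always passing ovoD through males, while the other stocks expand. These males are crossed to virgins of each groucho allele and the parental FRT line, and the larvae are heat shocked in the bath at 37°C for one to two hours on two consecutive days during the second and third instars. Around week seven, a hundred or so non-balancer daughters per genotype are caged with wild-type males. Embryos aged two to four hours at 25°C are fixed and pooled over successive days, then stained for Grainyhead, ind and dpp alongside the parental controls and imaged at matched settings. That should finish by about week ten, leaving time to repeat a staining.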